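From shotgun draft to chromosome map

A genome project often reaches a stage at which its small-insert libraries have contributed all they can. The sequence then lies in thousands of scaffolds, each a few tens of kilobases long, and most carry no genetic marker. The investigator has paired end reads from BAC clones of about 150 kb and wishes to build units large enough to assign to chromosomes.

Links must be added in order of scale. When inserts are four to six scaffolds long, scaffold 1 joins 6 while 2 joins 7, creating overlapping chains that exaggerate length. Dense sampling is no dependable cure.

Begin instead by aligning an independently assembled, collinear close relative. Even a rough draft spans many of your breaks at no sequencing cost. Join scaffolds that map uniquely and consecutively within one of its pieces, given two supporting links. Adopt their order and orientation without copying sequence, and only then apply the BACs. Genetic markers should confirm collinearity.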